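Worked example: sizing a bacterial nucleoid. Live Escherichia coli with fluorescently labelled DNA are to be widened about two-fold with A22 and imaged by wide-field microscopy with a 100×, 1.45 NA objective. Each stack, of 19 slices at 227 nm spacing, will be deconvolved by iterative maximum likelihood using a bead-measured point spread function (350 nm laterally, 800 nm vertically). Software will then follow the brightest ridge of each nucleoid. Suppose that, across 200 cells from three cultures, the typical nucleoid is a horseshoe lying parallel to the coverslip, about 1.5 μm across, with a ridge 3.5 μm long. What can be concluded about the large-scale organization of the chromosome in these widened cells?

The first thing to check is the size of the object relative to the point spread function, since wide-field imaging blurs structures and deconvolution can sharpen noise into apparent features. For either to produce a false horseshoe, its defining features would need to lie near or below the resolution limit.

Here the horseshoe is about 1.5 μm across, more than four times the 350 nm lateral blur. Its arms and dark centre should be distinguishable even in the raw images. The vertical blur is larger, at 800 nm, but the horseshoe lies parallel to the coverslip, so its outline is traced in the well-resolved plane. The 227 nm steps sample that vertical blur adequately, and the stack spans about 4 μm, enough to contain a widened cell. Deconvolution with a measured point spread function may alter fine texture and apparent thickness, but it is not a credible source of the same micron-scale open curve across 200 cells from three cultures.

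The length is also robust, because blurring broadens a ridge much more than it moves its centre. As a rough check, a circle 1.5 μm in diameter has a circumference of 4.7 μm, so a 3.5 μm ridge makes about three quarters of a turn, as a horseshoe should.

We can therefore conclude that the chromosome in these widened cells is typically organized as a curved, elongated bundle around a DNA-poor centre, about 1.5 μm across and 3.5 μm along its axis. Given extra room, it retains a defined shape instead of filling the cell uniformly. The ridge describes the path of the bundle, within which the DNA is extensively folded: one 4.6 Mb genome is about 1.6 mm long, roughly 450 times the length of that ridge.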